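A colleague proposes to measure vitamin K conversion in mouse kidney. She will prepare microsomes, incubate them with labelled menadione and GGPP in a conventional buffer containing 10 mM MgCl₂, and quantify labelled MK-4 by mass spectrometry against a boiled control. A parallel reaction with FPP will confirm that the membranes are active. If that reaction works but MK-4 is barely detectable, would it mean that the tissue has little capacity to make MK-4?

The usual approach lets one donor vouch for the assay conditions of another, but a buffer can help one reaction while hindering the other. With human UBIAD1 in insect-cell microsomes, added magnesium stimulates the FPP reaction and suppresses MK-4 formation from 100 nM GGPP. The supposed result could therefore reflect her buffer.

Whether mouse kidney behaves this way needs checking. Labs report differing responses, and the human enzyme purified from yeast, with 10 µM GGPP, is helped by magnesium and prefers neutral pH.

I recommend splitting one kidney preparation and testing GGPP and FPP separately at 0, 0.1, 1, 10 and 30 mM added MgCl₂. She should compare pH 7.0 with 8.5 as well. Where magnesium changes the yield, NaCl at threefold the concentration will show whether matching the ionic strength does the same.

If MK-4 falls with supplementation, she should omit it, and if MK-4 rises, she should use the best level. If nothing changes, her original concentration can stay. She should then judge the microsomes' capacity under the conditions that suit GGPP.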